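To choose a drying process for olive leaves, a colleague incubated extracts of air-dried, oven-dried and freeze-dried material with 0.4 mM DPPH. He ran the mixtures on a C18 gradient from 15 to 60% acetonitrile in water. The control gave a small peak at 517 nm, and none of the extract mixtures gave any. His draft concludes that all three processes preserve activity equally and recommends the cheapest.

The recommendation is premature, because water-rich gradients consume DPPH and could have erased different amounts of leftover radical. He should inject DPPH alone from 0.5 to 3 mM, in 0.5 mM steps, under identical conditions. He should then plot radical area at 517 nm divided by reduced DPPH-H area at 330 nm and choose a concentration on the plateau, excluding detector saturation. Around 2.5 mM is a starting guess, though the threshold depends on the system. Only after repeating the incubations there, with measurable radical remaining, can he compare drying processes.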